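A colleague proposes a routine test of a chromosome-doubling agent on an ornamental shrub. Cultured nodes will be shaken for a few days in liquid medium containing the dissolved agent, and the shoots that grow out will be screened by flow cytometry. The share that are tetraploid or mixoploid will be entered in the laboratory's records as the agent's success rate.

This plan risks flattering the agent. In Escallonia rosea, occasional polyploid shoots appear after such handling even when the drug is omitted, and this shrub needs checking for the same behavior.

Assign nodes from a single stock randomly to treatment or solvent alone, in replicate jars handled identically. Screen one shoot per survivor, including about 60 controls. Calculate the treated rate minus the control rate, with confidence limits, separately for tetraploids and mixoploids. I recommend approval with that addition, recording only a clear excess as the agent's doing.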